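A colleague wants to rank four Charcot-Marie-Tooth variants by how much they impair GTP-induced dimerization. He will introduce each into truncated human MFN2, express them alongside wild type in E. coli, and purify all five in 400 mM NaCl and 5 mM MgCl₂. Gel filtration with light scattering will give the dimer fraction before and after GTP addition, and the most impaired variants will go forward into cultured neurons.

Most people would start as he does, treating all five proteins identically and subtracting each baseline. However, wild type comes out of those buffers with host nucleotide bound and is mostly dimeric already. Added GTP has little assembly left to induce, and differences among variants could reflect what each carried through purification.

He should instead perform lysis and every Ni-NTA step in magnesium-free buffer containing 1 M NaCl at pH 7.5. Overnight dialysis against 800 mM NaCl and any tag removal must also be magnesium-free. The final sizing column then brings the protein into 20 mM HEPES at pH 7.5, 150 mM NaCl, 5 mM MgCl₂ and 1 mM DTT. This gives empty wild-type monomer that dimerizes with GTP. Perhaps salt weakens the dimer while the lack of magnesium loosens the nucleotide, or perhaps washing and dialysis without magnesium are largely sufficient.

For every variant, he should measure the nucleotide released on denaturation and check the mass of an untreated aliquot. I would approve the comparison with these revised buffers, ranking proteins that start as verified empty monomers.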